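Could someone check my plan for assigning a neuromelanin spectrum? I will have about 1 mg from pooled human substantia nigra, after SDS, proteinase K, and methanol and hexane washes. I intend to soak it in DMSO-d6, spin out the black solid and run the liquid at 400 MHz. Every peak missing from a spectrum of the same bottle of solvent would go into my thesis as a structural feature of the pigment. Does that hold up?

Not yet. When so little dissolves, a minor soluble component can dominate the first extract, even after your washes. It arrives with the sample, so the solvent spectrum cannot reveal it. The essential change is to extract the same pellet three times before assigning anything. That costs several days and instrument time, but no more tissue.

1. Take a tissue-free blank through the same tubes and reagents, and discount its peaks.
2. Stir about 1.0 mg of pigment very slowly in 0.7 mL of 99.8% DMSO-d6 for 48 hours. Centrifuge and save the supernatant.
3. Repeat twice on that pellet with fresh solvent. Keep the extracts separate, with equal amounts of an internal standard.
4. Record each identically at 400 MHz, using WATERGATE water suppression, about 8192 scans and 1.5 Hz line broadening. Expect the melanic part to go undetected.
5. For peaks your thesis depends on, add HSQC and water-suppressed diffusion spectroscopy (DOSY) on the first extract. Use a 200 ms diffusion time, 2 ms gradients and 32 gradient strengths with 512 transients each.
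6. Follow each peak relative to the dolichol signal at 5.1 ppm, which persists.

Some preparations have peaks at 3.7, 4.6 and 5.5 ppm, and these disappear. They come from smaller, faster-diffusing molecules, possibly residual protein, that are not covalently attached to the dolichol-bearing material. A 7.2 ppm peak goes after two or three extractions, though the evidence is thin, so watch it in your own series. Losing it would not prove contamination, since it could be a small melanic oligomer that runs out early.

Nor is a surviving peak necessarily covalently bound, and DOSY cannot reliably tell free dolichol from pigment components of similar size.

If all the signals fade together, the soluble pool is running out, so rely on DOSY of the first extract. If only some fall, keep extracting until the ratios hold steady and build your table from the later spectra.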